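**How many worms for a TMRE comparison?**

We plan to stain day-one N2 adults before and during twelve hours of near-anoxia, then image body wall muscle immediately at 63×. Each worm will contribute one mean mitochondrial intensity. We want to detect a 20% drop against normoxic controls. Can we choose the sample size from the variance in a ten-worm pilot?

**Best answer**

Your calculation assumes that the dye labels the same thing in both groups. When a treatment creates something else that takes up the stain, an average blends the two sources. Replication cannot remove that bias, because it follows the treatment.

Here the extra source is mitochondrial protein aggregates, which form during severe hypoxia even in N2. They should raise your hypoxic means. Purely as an illustration, spots covering 10% of the mask at three times the brightness of the rest add 20%, making a true 20% drop look like 4%. You could run a large experiment and conclude that little happens.

TMRE stains these aggregates as puncta, so remove them before estimating variance. In individual background-subtracted slices, mask the mitochondria generously and detect compact spots brighter than their surroundings. Tune detection against blinded annotations and fix it for both groups. Expand each spot by about one optical resolution width, exclude it, and take the median of the remaining pixels per worm. The real bias is unmeasured, so compare the pilot with and without exclusion. Base your sample size on the corrected values, and report puncta per field separately.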